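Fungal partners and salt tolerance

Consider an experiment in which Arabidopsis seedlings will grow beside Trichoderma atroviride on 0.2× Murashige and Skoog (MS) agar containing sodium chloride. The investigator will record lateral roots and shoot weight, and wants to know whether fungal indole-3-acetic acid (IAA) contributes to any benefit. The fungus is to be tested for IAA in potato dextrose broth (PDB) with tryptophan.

Broth alone cannot answer this. Some Trichoderma strains yield IAA in tryptophan-fed PDB but none detectable in liquid 0.2× MS, even with tryptophan, although they stimulate lateral roots on MS agar.

Culture the fungus in the salted plant medium beside PDB, each with and without tryptophan. Judge thin-layer chromatography spots by position, colour and tryptophan dependence, and test extracts on auxin reporter seedlings. Accept a negative only after recovering spiked IAA. Then measure IAA in the salted co-culture by mass spectrometry before including it in, or dropping it from, the explanation.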